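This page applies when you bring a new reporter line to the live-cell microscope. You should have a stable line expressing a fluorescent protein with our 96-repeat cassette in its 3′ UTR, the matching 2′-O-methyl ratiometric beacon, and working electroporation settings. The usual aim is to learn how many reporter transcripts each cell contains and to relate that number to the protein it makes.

Do not simply pick the dose that looks brightest. In some lines, loading at about 1.6 µM or above leaves cells with more reporter mRNA and protein a day later, while detection stops improving well below that.

1. Prepare electroporation mixtures covering about 0.05-5 µM, plus one without probe. The blank separates the probe's effects from those of the pulse.

2. Fix a portion at 5 hours and perform single-molecule FISH on the coding region. This labels the transcripts independently of the cassette.

3. Locate spots in three dimensions in each channel separately, then pair them. Record matched/FISH spots and matched/beacon spots. The second ratio can look good even when most transcripts are missed, so use the first to find the plateau.

4. Run two-color FISH on the same transcript to learn what agreement is attainable. Expect roughly three quarters. Adding probe in pursuit of perfect overlap only adds risk.

5. Measure mRNA by quantitative RT-PCR and protein by flow cytometry against the blank, at 24 hours and at your planned readout. Never skip this step. Beacons and FISH sample the same molecules, so they will agree even if the probe has raised expression.

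6. Adopt the lowest plateau dose at which neither measurement changes. Try 0.4-0.8 µM first. Regard expression data from higher doses as possibly inflated unless that line has passed step 5 at that dose.

7. Count between 30 minutes and 5 hours after loading. By the next day, expect to miss about half the transcripts, perhaps because division dilutes the probe.

8. For whole-cell intensity, subtract autofluorescence and calculate signal = reporter − (reference × R), using the beacon's two dyes. R is the reporter-to-reference ratio of unbound probe imaged identically. Verify against spot counts, because this is only semiquantitative.

These dose ranges rest on limited evidence. Repeat steps 1-6 whenever the line, array length, probe chemistry or delivery method changes.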